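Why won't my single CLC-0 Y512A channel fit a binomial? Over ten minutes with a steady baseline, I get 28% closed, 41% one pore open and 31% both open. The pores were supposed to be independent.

Your likeliest explanation is the common (slow) gate, which shuts both pores together and still closes frequently in Y512A, even at pH 7.4. Your numbers give a per-pore open probability of 0.515, predicting 24% closed, 50% single and 27% double. Using only the two open levels gives 0.60, which fits if that gate is shut about 14% of the time. Three occupancies alone cannot establish independence.

Removing only obvious gaps misses brief slow closures. Fit the fast component of the zero-current dwell times, exclude closures longer than five time constants (roughly 50 ms at -60 mV) and refit within bursts. Vary the cutoff to check stability, though the briefest slow closures will remain. If you only need inactivation suppressed, C212S is cleaner.

If the mismatch persists, analyze each minute separately, since drifting open probability also depletes the middle level. If that is steady, check with less filtering for direct jumps between fully open and closed. More than missed events can explain would suggest fast common gating or real coupling.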